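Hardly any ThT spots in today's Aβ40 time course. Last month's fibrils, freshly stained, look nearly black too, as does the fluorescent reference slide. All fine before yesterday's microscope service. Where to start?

Start with the microscope's light path. A dark reference slide means something was probably left in the wrong position or reset during the service.

Put that slide on with your usual settings, in widefield if available, and see whether excitation light reaches it. With lasers, don't look into the beam or use the eyepieces.

- If there is little or no light, check the source, shutter, interlocks, neutral density filters and light guide connection.
- If the slide glows but the image is dark, check that the port selector sends light to the camera and that the right filters are in place. ThT needs about 440 nm excitation and 480 nm emission, and cubes may have changed slots.
- If the path is right, compare exposure, gain and display scaling with the metadata from a good image.
- If only TIRF or confocal is dark, suspect laser alignment.

A quick brightfield image helps too, since a normal one clears the camera and port. If nothing turns up, send the engineer before and after reference images and ask for a return visit.

Today's Aβ40 may be fine, so keep the samples in the dark and reimage once the reference looks normal. If the time course is still running, read aliquots on a plate reader so you don't lose the time points.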